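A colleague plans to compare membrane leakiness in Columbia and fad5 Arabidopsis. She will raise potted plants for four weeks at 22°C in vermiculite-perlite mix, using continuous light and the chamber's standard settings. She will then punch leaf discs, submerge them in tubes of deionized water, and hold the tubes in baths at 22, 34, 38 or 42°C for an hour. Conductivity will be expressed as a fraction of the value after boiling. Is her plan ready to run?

The Columbia background and the temperatures above 32°C raise one question worth a moment. When these plants must grow in pots for weeks above about that temperature, they need roughly 80% relative humidity or more, at least by informal observation. In that kind of experiment, failure in ordinary chamber air would not be enough to establish a genotype's heat limit.

Here, however, the potted plants spend their whole lives at 22°C, where the usual humidity and watering are reasonable. The only tissue that gets hot is under water, and it stays there for just an hour. It has no air around it to dry it and no potting mix to run dry, and it is not being asked to grow. Humidifying the chamber or trying sub-irrigation would answer nothing about this treatment.

She should rinse the discs consistently, confirm the temperature inside the tubes, and read conductivity with all samples at one temperature, as in any leakage assay. The plan can go ahead with the standard chamber settings.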